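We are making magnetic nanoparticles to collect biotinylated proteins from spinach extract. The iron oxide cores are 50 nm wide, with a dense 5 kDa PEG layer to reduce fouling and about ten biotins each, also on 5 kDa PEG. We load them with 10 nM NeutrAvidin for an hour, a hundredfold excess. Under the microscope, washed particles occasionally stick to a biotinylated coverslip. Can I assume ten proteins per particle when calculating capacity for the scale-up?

Ten is only a ceiling, and most of your particles may carry none. Scarce biotins tend to lie hidden within a brush as long as their tethers. For streptavidin on gold, association can then be as slow as 10²–10³ M⁻¹s⁻¹. Putting your concentration and time into f = 1 − exp(−kCt) predicts under 4% occupancy. Those constants are unconfirmed for your materials, so titrate before scaling up.

Above all, switch the antifouling PEG to 3 kDa while leaving biotin on 5 kDa. Failing that, use micromolar NeutrAvidin.

Run particles slowly into stirred protein at 0.03, 0.3 and 3 µM, and incubate for an hour. Wash, equalise particle counts and measure initial coverslip capture, subtracting a biotin-blocked sample. Keep capture well below the transport limit.

Take the new coating's plateau as saturation. Assuming that capture is proportional to loading, each batch averages at most m = 10 × (rate/plateau rate) proteins per particle, with at least exp(−m) of its particles empty. Base your capacity estimate on that m.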